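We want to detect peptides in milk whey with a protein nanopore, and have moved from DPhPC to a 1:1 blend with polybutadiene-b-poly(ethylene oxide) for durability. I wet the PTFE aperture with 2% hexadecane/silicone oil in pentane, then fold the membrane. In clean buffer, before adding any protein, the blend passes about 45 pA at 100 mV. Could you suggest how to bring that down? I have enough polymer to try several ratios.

Most people would first re-form the membrane and then reduce the polymer fraction. Both leave the same oil around the aperture, and that oil is your leading suspect. Pure DPhPC seals with hexadecane/silicone oil, but this hybrid is reported to leak with it and to seal with hexadecane alone.

Keep your ratio for now. Mount a fresh film in a silicone-free chamber, apply a drop of 4% v/v hexadecane in pentane, and give it two minutes to evaporate. Add buffer and your blend at 5 mg/mL in pentane, fold the membrane, and wait five to ten minutes.

Subtract the steady current at zero volts from that at 100 mV, then divide by the voltage. Assuming no offset, you currently have 0.45 nS, and you want less than about 0.1 nS before adding pores or whey. Confirm by capacitance that the hole is not simply plugged with oil.

The evidence is qualitative and covers one short copolymer. To check yours, prepare several independent lipid and hybrid membranes with each pretreatment. Extra conductance only in hybrids with silicone oil identifies the incompatibility.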